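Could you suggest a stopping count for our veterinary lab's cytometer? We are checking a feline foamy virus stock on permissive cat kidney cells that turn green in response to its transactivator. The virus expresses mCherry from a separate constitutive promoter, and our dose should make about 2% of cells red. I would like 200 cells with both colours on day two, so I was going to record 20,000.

Plan on 100,000. Your count assumes that half the red cells turn green, but a constitutive promoter also marks silent or defective genomes, which may be the large majority. You could expect high overlap if mCherry were linked to the transactivator, because those genomes would then be invisible.

Divide the events wanted by the red fraction times the active share, provisionally a tenth: 200/(0.02 × 0.1) = 100,000. That tenth is borrowed from a single, different foamy virus system, so measure both fractions in a low-dose pilot and recalculate.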